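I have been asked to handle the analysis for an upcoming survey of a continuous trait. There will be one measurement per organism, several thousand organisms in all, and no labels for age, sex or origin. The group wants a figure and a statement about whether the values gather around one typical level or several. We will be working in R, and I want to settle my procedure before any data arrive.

My habit would be to count the bulges in a default `vioplot`, and that could make me report two groups as one. It draws a single bulge for equal Gaussian groups about 2.5 within-group standard deviations (SD) apart, even with tens of thousands of observations. Too much smoothing is probably why, but I won't stake the answer on a bandwidth adjustment alone.

What I need most is two other views of the same numbers. I'll keep the measurements unrounded and pass them to `diptest::dip.test(x)`, which is Hartigan's test against a single mode. Then I'll plot them again with `DataVisualizations::MDplot(x)`. Both detect large, equal Gaussian groups from around 2.5 SD, though the test is unreliable for closer modes. My groups, if there are any, could be unequal or skewed, where that figure is not established, but the checks cost little and I'll run them regardless.

I am choosing `MDplot` because default histograms, bean plots and ridgeline plots can put false peaks into flat data where it does not. I'll still pass over its minor wiggles, and I'll hold its shape up against the quantiles, minimum and maximum.

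If the picture and the p-value point different ways, I'll generate data whose shape I know, at my own sample size. I'll need a uniform setting, a single Gaussian, and pairs of Gaussians 2, 2.5 and 3 SD apart, each repeated about 100 times. Running the same functions on those will tell me which one overlooks or manufactures modes for such shapes, and how small a separation I could see.

That leaves the wording. If both checks come up empty, I'll write "no evidence of multimodality" and avoid "unimodal" or "one population", since equal Gaussian groups closer than 2 SD share a peak. If the p-value is small and the new plot has distinct peaks, I'll tell the group the trait is multimodal and name the test and plotting function.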